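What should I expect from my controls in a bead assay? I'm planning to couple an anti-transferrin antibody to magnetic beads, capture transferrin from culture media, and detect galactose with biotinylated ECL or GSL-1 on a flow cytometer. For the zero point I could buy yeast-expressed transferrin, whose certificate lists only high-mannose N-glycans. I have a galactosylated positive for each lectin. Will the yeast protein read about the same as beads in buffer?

It might, but the certificate cannot tell you. On antibody-lectin sandwich arrays, ECL, GSL-1 and EEL can bind SDS-denatured human GGT1 from Pichia, although its detected N-glycans are all high-mannose. With ECL, and with GSL-1 at higher inputs, it can even give more signal than a galactosylated form. Whether the lectins recognize the mannose glycans or something the analysis misses is unsettled.

Results differ between labs, and you have another protein and platform, so treat this as a risk to test. If your zero point does bind, it will raise the cutoff and real positives may disappear beneath it.

1. Choose two or three protein inputs spanning the range you expect in your media. A single low input could miss binding that matters higher up.
2. At each input, run the yeast transferrin, the known positive and buffer alone in triplicate, separately for each lectin.
3. Probe parallel beads with a detection antibody to confirm equal capture of the two proteins. Otherwise a dim control could simply be poorly captured.
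4. Accept the control for a lectin if it stays at background while the positive binds.
5. If it fails, first try your test transferrin with the ligand removed, using β-galactosidase for ECL or α-galactosidase for GSL-1. Verify the digestion and repeat steps 1 to 4, because this replacement is not guaranteed to work.
6. For a control that passes, take the mean of its replicate wells plus three standard deviations as a starting cutoff.

If you later need to claim galactose on a mannose-rich sample, compare galactosidase, Endo H and mock digests. Loss with galactosidase points to real galactose, loss with Endo H alone implicates high-mannose glycans, and persistence after verified digestion points elsewhere.

Use the yeast transferrin only with the lectins for which it passes, and recheck whenever you open a new lot.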